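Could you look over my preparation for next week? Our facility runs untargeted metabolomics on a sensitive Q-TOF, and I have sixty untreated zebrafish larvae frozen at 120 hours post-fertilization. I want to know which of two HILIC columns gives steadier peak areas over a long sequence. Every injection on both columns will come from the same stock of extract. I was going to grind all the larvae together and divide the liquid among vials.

Go ahead and combine them. Mixing larvae causes trouble when samples are meant to reveal biological differences, such as those between edematous and normal-looking siblings. For that work I would use one scored larva per replicate, since a sensitive instrument may find just as many filtered features in it. Your injections all come from one stock, and the variation you care about belongs to the columns. A uniform pool is exactly what you need.

Freeze-dry the larvae, bead-mill them in 80% isopropanol and centrifuge. Bring the combined extract to 500 µL per larva, which makes 30 mL, then mix well and freeze it in aliquots. Start with 4 µL injections. Give both columns the same conditioning and sequence length, with blanks included. For features clearly above the blank on both, compare relative standard deviations, calculated as 100 times the standard deviation divided by the mean, and plot area against injection order.

Experience with one larva's worth of material is mixed across labs, so try an aliquot first to confirm that your signals are adequate.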